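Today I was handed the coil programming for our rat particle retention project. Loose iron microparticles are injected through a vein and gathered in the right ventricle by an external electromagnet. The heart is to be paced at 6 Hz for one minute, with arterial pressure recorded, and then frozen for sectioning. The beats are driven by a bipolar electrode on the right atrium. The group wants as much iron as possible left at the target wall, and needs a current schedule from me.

My instinct is to leave the magnet on throughout. Is there any reason not to?

A continuous field causes trouble when loose particles are themselves supposed to trigger the beats. They apparently have to come away from the wall and hit it again, so the field must be fully off for most of each cycle, even though some iron escapes. Here, though, the atrial electrode supplies the stimulus. The particles only have to stay put, and releasing them would lose iron for no benefit. I will use steady current.

1. I will map the field at the real distance from tip to ventricle, since amperes mean little from one coil to another. About 0.2 T and 42 T/m is a reasonable starting point for collecting iron particles of roughly 8 µm in a rat.
2. I will run the coil on the bench for the full intended duration and watch its temperature, adding cooling if needed.
3. In the anesthetized animal, I will find the electrical capture threshold and set the stimulator to about twice that. I also need to confirm that 6 Hz exceeds the animal's own rate.
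4. I will turn on the magnet before injection and allow 30–60 seconds afterward for collection.
5. I will leave that current unchanged during the minute of pacing, checking that each stimulus produces an arterial pressure pulse. If beats are missed, I will look at electrode contact, stimulator output and atrioventricular conduction.
6. I will keep a magnet in place while the heart is frozen, and leave the cryosections unwashed so that processing does not remove the deposit.

Hearts frozen straight after collection will give me a reference for how much iron was there at the start. The schedule I am sending the group is one constant current from injection through harvest.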